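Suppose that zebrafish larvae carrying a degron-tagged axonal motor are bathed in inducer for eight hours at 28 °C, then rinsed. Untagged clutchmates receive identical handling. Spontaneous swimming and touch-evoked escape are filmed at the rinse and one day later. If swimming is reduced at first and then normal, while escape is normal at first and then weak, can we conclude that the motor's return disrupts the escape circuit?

Injury from rinsing is an obvious objection, but it would also appear in the clutchmates. The weaker link is the assumption that a change seen after treatment stops was caused by stopping it.

An output far downstream of a protein may survive its loss for some time, possibly by using up what the protein previously supplied. Destroyed protein must also be resynthesised, so depletion can run well past exposure. A slow consequence of the original loss can then arrive during supposed recovery.

Escape could be that slow consequence, with the motor still too scarce to support it. Restored swimming does not exclude this, since swimming may need less motor. The proposed conclusion would blame the protein's return for an effect of its absence.

Auxin-treated nematodes show that behaviours have separate delays, which change with life stage, and that one can deteriorate after washout as another recovers. Whether fish do so must be tested before this result is interpreted. Keep larvae of the same stage in inducer continuously, and score both behaviours from about 1 to 24 hours, extending to the final filming time and staggering starts to match ages. If escape fails after hour eight without any rinse, returning motor is not needed to explain it. Then repeat the pulse, measuring motor abundance and both behaviours at removal, 24 and 48 hours against age-matched controls.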